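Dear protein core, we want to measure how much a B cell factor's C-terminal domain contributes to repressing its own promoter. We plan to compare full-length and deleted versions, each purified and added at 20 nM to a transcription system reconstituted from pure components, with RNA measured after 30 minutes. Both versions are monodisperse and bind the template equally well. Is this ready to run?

Most people would worry that truncation ruins folding, but equal binding and lack of aggregation argue against that.

Your plan does involve altering a regulator of its own production, and an oversupplied regulator can conceal differences. In bacterial sensors, for instance, excess activator turns on a reporter without inducer and shrinks the response. In homozygous mice, deleting a domain like yours can double or triple the protein, probably by releasing self-repression, and so partly cover the defect. There one breeds deletion-over-null animals and chooses by protein level.

That route requires extra RNA to become extra protein. Your reaction has no translation machinery, so both versions remain at the concentration you pipette, however active the promoter becomes. Go ahead at 20 nM each, with your usual replicates, and compare the RNA yields directly.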